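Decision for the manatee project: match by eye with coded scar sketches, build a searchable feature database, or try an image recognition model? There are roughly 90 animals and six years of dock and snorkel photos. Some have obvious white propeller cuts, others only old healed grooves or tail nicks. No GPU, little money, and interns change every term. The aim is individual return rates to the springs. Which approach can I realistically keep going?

I'd build a simple searchable feature database and confirm matches by eye. Sketches alone can work for 90 animals with one long-term matcher, but transfer poorly between interns. Image recognition is only worth revisiting if the catalog grows greatly and someone else maintains the software.

Use a shared spreadsheet with tabs for animals, sightings and survey effort. Give each mark dropdown codes for type, body region and side, and link reference photos and a scar sketch. Code position and shape rather than relying on color, since white cuts darken as they heal. Ask the Manatee Individual Photo-identification System team about borrowing their codes. If you're in Florida, they may already know your animals.

Start with your best recent season and work backward. Interns should filter to five or ten candidates and look for two agreeing features, with a second person confirming each match. If an old groove is hard to read, try sharp oblique shots too, since shading may bring out a sunken scar. Check on a few known animals whether that helps with manatees. Search the whole catalog before adding an animal, and update photos each season as new scars appear. A two-page guide and a 20-photo test will ease each handover.

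For return rates, use only reliably marked animals and record survey days with no sightings. A Cormack-Jolly-Seber model can then allow for missed animals, ideally with separate detection rates for obvious and subtle marks, though it can't distinguish death from permanent departure.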